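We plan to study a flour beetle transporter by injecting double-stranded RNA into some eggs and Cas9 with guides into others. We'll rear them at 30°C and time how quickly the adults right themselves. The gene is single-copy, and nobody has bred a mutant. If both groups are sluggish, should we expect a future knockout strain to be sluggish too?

It may be, but don't count on it. Your two experiments end in a measure that almost any ill health could change, and tests with a common downstream readout can concur for the wrong reason. In yeast, bursting, drug sensitivity and stress signalling all suggest a weak cell wall, yet retained glycerol can cause the whole set.

Sluggishness could be equally ambiguous. In Drosophila, RNAi and somatic CRISPR can both immobilise adults although nulls move well, probably because different side effects look alike. I can only suspect this in beetles, but you would risk crediting the transporter with a motor function it lacks.

Make the knockout before claiming a requirement. Establish two independent, sequenced germline nulls, cross them, and time righting at 30°C alongside controls. Slow nulls would support you, especially with rescue. If they are nimble, repeat each injection in null and wild-type eggs. Compensation for the missing gene predicts that only wild types will suffer, whereas sluggishness in injected nulls points to an artifact of that treatment.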